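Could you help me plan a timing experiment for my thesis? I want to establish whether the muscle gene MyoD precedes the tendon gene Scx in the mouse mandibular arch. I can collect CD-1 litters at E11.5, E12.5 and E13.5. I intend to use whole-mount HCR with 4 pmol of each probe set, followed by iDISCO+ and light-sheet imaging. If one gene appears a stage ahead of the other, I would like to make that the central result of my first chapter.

Most people would run those whole mounts, see MyoD alone in the E11.5 jaw, and double the Scx probe to make sure. At 8 pmol, ribs and limb stain convincingly and the jaw remains dark, which seems to settle the order. Yet low Scx is present in E11.5 facial mesenchyme, and fresh-frozen sections show it. Which difference between the workflows matters is still unresolved, so adopt the section workflow in full.

1. Put embryos into OCT without fixing them, freeze them and cryosection the mandibular arch. E11.5 is the stage you must not skip.
2. Hybridize for Scx and MyoD directly on the slides.
3. Image by confocal, with no clearing.
4. Compare weak signal with a no-probe slide at the same settings, and verify that it is in the lower jaw itself.
5. State each gene's earliest detection along with the method.

If both are positive at E11.5, each began at or before that stage and their order remains open. Book an E10.5 litter now, and base the chapter on the section series.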